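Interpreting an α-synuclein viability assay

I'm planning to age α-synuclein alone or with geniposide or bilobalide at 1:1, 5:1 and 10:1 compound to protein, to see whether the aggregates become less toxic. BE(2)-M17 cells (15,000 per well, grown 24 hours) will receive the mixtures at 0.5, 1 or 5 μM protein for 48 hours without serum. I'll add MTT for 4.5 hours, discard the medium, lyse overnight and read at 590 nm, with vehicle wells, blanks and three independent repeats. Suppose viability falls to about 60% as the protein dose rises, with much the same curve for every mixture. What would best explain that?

Your curves follow the protein dose and ignore the compound ratio, so the question is whether the assay could be hiding protection.

The main concern is that amyloid aggregates can lower MTT readings by altering formazan trafficking and cell metabolism without killing cells. That could account for a good part of the fall, so 60% signal need not mean 40% cell death. To conceal a large reduction in active aggregates, though, the response would have to be saturated. Yours changes across the doses, so removing most of the active material should visibly shift the curve. A modest change could still be missed with only three doses.

Serum withdrawal also stresses the cells, but matched serum-free vehicle wells share that stress, and it would not explain the dependence on protein dose. The compounds could conceivably affect MTT reduction themselves, but neither is a strong reducing agent, and they reach only 50 μM. To mask protection, two unrelated compounds would have to cancel it almost exactly over a tenfold range of ratios, which is implausible.

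The best explanation is that aged α-synuclein impairs the cells in a dose-dependent way, and that neither geniposide nor bilobalide appreciably reduces this at up to 10:1 under your ageing conditions. Most likely they leave the harmful species largely unchanged, although viability alone cannot establish that aggregation was unaffected. I would report no detectable protection by MTT, adding thioflavin T or electron microscopy if you want to comment on aggregation, and LDH release or cell counts if you want to claim cell death.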